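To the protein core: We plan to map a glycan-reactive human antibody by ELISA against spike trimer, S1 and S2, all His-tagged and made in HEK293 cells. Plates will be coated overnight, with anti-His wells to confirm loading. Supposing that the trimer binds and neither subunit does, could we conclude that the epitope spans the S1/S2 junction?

From the core: Poor coating is the usual worry, but your anti-His wells cover that. Our concern is that a large piece would be answering for everything inside it. Cutting a protein at different places may alter what is exposed or how its sugars are processed, so a piece can contain a site without presenting it. Here, a blank S1 well could send you after a junction epitope when the site lies in the N-terminal domain (NTD).

You couldn't draw that conclusion. An antibody can miss S1 yet bind the isolated NTD as strongly as the trimer, even with both fragments from HEK293 cells. How often, and why, is unknown. Please add the NTD and receptor-binding domain to the same plate. If one binds, remove each of its N-linked sites individually, including those carrying complex glycans, and compare titrations with wild type. Then repeat the damaging knockouts, singly and together, in soluble trimer before naming the epitope.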